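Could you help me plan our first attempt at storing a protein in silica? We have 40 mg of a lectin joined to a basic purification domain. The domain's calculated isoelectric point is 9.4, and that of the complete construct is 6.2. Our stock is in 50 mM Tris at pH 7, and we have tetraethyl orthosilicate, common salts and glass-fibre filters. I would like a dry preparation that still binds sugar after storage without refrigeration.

Change the buffer before committing your stock. The value that matters is 6.2, and such proteins can give practically no collectable powder in Tris, probably because they attract anionic silica weakly. You cannot rely on the basic domain to compensate.

1. Exchange a portion into 50 mM glycine at pH 7.4, leaving out Tris and additives. This can bring capture close to complete. Keep checking the pH, because glycine holds it poorly here.

2. Set up 1 mL reactions at 1 mg/mL in glycine, in your Tris, and in Tris plus 20 mM calcium chloride, which is the fallback. Give each a protein-free blank. Do not skip this comparison, since glycine has been tried on very few proteins and some near-neutral proteins do work in Tris.

3. Add prehydrolysed tetraethyl orthosilicate at 1:50. Leave for one hour, centrifuge at 14,500 × g and wash with water.

4. Assay the liquids and calculate capture as 1 − (protein mass in supernatant and wash)/(input mass). Trust this over pellet size. Magnesium chloride, for instance, can increase the solid while most protein stays behind.

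5. Scale up the winner and collect on a 0.7 μm glass-fibre filter. Assay the filtrate, wash the solid and dry it for 24–48 hours. Expect roughly 2.5–3.5 mg of powder per milligram of protein.

6. Release each milligram of powder for one hour in 1 mL of equal parts 50 mM Tris at pH 7 and 190 mM sodium fluoride at pH 2.9. Acidified fluoride requires hydrofluoric acid precautions. Exchange the buffer and compare recovery with input, budgeting about 0.27 mg of protein per milligram of powder.

7. Stress powder and untreated solution at 37 °C for seven days and, separately, at 95 °C for 2.5 hours. After release, compare them with unstressed lectin by SDS-PAGE, circular dichroism, light scattering and sugar binding.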